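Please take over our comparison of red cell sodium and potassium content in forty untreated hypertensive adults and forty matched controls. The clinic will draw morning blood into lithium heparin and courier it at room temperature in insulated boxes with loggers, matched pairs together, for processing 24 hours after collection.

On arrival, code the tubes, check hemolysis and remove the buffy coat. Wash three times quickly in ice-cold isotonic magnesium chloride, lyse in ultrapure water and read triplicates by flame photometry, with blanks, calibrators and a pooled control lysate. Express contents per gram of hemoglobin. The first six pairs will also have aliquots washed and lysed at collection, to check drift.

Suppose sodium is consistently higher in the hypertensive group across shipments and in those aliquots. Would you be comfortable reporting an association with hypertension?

The day between collection and washing is what draws my attention, because red cell sodium reflects a continuing balance between inward leak and active pumping. Refrigeration would largely stop the pump and let sodium accumulate. At room temperature it keeps working, so the transport choice is sensible. Glucose could still run low over 24 hours, however, and if hypertensive cells tolerated that less well, storage might create a difference that was absent in the body.

Shipping matched pairs together with loggers addresses unequal temperatures, but cannot exclude unequal responses to the same journey. The aliquots washed and lysed at collection address exactly that possibility. Six pairs give an imprecise estimate of drift, yet sodium is also consistently higher in hypertensive samples that were never stored as living cells. That makes transport an unlikely explanation for the direction of the result, although it could influence its size.

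I next consider trapped plasma, which contains roughly fifteen times the sodium concentration of the cells. Three washes in sodium-free magnesium chloride should remove nearly all of it, and quick, cold, isotonic washing limits losses from inside. Lithium heparin avoids adding either measured ion. Its lithium could disturb a photometer using a lithium internal standard, but very little should remain after washing and dilution.

The denominator also deserves a thought, since less hemoglobin per cell would raise sodium per gram. Nothing here suggests such a group difference, and it would tend to raise the accompanying potassium values too. Hemolysis is checked, the buffy coat is removed, and the pooled lysate tracks analytical drift. Because the patients are untreated, antihypertensive drugs cannot explain the finding.

Yes, I would go ahead as planned and report an association between hypertension and higher red cell sodium per gram of hemoglobin, without implying causation. With agreement across shipments and in the immediately processed aliquots, I am fairly confident that the risk of a handling artefact is low.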